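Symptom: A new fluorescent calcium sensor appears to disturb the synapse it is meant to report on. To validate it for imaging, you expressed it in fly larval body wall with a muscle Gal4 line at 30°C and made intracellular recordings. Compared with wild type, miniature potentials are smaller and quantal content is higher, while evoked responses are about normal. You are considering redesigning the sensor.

Test the driver before changing the construct. Muscle Gal4 alone can produce this whole pattern, shrinking miniatures by about a third at this temperature. The offset is known from few stocks, so measure yours.

Raise wild-type, heterozygous driver, and sensor-expressing larvae together. Compare miniature amplitude and quantal content (mean evoked response divided by mean miniature), attributing to the sensor only its differences from the driver group. Use 25°C if brightness allows, because heat can also limit compensation, but keep the driver control, since cooling may not remove the offset.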